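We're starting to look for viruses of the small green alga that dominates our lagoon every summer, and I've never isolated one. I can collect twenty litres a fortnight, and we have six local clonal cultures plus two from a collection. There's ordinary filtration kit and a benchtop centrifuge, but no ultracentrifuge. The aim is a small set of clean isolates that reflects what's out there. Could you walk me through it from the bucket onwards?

I'd enrich on your own cultures, then purify by dilution, which needs no ultracentrifuge. Sample several spots through the bloom, especially its decline. Keep the water cool and dark, and that day pass a litre through glass fibre and then 0.45 µm PES. Avoid 0.2 µm, which loses large viruses, and try some prefiltered water too, for the biggest. Store at 4 °C.

Add 5 ml of filtrate to 25 ml of each of the eight cultures, growing exponentially under their usual conditions, with autoclaved filtrate as a control. Alongside, set up multiwell plates with neat, tenfold and hundredfold diluted filtrate. These preserve diversity, whereas flasks favour the fastest virus. Follow colour or fluorescence for two weeks. If your alga grows in 0.15% agarose, also plate filtrate with the cells and look for plaques.

Filter anything that clears and passage it twice at 1:100, since repeated lysis argues against a toxin. Purify through three rounds of tenfold endpoint dilution, taking the most dilute lysed well, or pick plaques if your alga forms lawns. Confirm virus by SYBR staining or electron microscopy.

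If nothing lyses, passage blind once, then try concentrating samples fiftyfold with 100 kDa centrifugal filters, or borrow tangential flow equipment for the full twenty litres.

Keep one or two isolates per host and date, favouring local hosts, and choose your final set by host range and sequencing. Where possible, score host range both in liquid and by spotting dilutions on lawns, recording each separately. Some Ostreococcus viruses lyse a strain only on plates, or occasionally only in liquid, and yours might too. Refrigerate stocks in the dark, repropagate every few months, and test frozen backups.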